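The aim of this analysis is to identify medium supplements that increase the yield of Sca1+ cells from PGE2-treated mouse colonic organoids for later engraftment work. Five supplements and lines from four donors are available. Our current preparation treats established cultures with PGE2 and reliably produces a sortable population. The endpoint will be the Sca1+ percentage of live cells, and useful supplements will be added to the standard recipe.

We will set the dosing day before comparing supplements. In mouse small intestinal cultures, spontaneous YAP activity lasts about 72 hours, and an enhancer effective on Day 1 can be ineffective by Day 3. Because PGE2 acts at either age, our reliable preparation could still conceal useful supplements. That precedent involves a single compound at high concentration, and colon needs its own time course.

1. Untreated colonic cultures will be stained for nuclear YAP each day through Day 4, continuing if it remains high.
2. Supplement or vehicle will be added before the signal falls, provisionally on Day 1. Medium will be renewed after 24 hours with or without nonsaturating PGE2, and cells analyzed 24 hours later.
3. A second series will start after the decline, with identical exposures and its own age-matched controls. Both will include 500 µM melatonin as a tentative reference.
4. Each donor's interaction will be calculated as (combination − PGE2 alone) − (supplement alone − vehicle).

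Reproducibly positive supplements will proceed to Clu and cell death assays. None will be rejected on late dosing alone.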